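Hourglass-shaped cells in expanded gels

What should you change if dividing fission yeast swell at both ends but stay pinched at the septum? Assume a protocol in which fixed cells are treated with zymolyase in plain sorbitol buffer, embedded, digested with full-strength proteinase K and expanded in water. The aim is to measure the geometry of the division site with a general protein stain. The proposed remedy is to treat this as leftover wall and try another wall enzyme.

The telling detail is that the pinch stays at the septum despite full-strength proteinase K. Protein digestion is ample, and the defect sits at a specialized piece of wall.

A different failure arises when proteinase K is cut to about 3 U/ml to preserve fluorescent proteins. At that dose, including PMSF with Lallzyme leaves cells unexpanded, partly expanded or deformed, perhaps through loss of the crude enzyme's own protease activity. Moving to a cleaner wall enzyme also calls for care under those conditions. This protocol has neither an inhibitor nor a marginal dose, so the ordinary diagnosis holds. Zymolyase can leave septa unexpanded, whereas β-glucuronidase lets them expand even though it too has no detectable protease.

1. Fix one culture rich in dividing cells and split it, so that growth and fixation are identical in both portions.

2. Treat one portion with zymolyase as before and the other with β-glucuronidase in a suitable buffer. Try a few incubation times if the enzyme is new to you.

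3. Stain an aliquot of each with calcofluor and look for remaining septal material. Wash the rest and embed it as usual.

4. Give all gels the same full-strength proteinase K treatment. Raising the dose further is no remedy for residual wall, since a protease does not cut glucan.

5. Expand in water until the gels stop growing. In septated cells, compare the width at the division site with the width of the cell body, and check that ratio against unexpanded cells at the same stage.

6. Confirm that the cells have enlarged by about the same factor as the gel.

Switch to the β-glucuronidase treatment that removes the pinch, keep proteinase K at full strength, and measure the division sites in those gels.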